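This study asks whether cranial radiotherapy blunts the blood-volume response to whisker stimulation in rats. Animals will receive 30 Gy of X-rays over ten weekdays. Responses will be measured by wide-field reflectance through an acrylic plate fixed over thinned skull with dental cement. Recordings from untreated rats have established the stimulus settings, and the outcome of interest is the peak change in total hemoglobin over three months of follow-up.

**Allocation and timing.** Rats of equal age will be randomized to radiation or anesthesia alone. Plates will be fitted only after the course ends, provisionally one to two weeks later, as skin and weight allow. Both arms will be imaged 4, 8, and 12 weeks after the final fraction.

**Rationale.** We will collect no pretreatment images. They would require an implant that sits in the beam, where it could lose clarity and make responses appear weaker. A baseline would precede that damage and a sham would escape it, so neither could correct it.

**Primary comparison.** The unirradiated arm supplies the reference. We will fit peak response against arm, visit, and their interaction, with a random intercept for each rat, and report between-arm differences with 95% confidence intervals. Animal and implant ages will match at each visit.

**Quality checks and limits.** The optical concern rests on limited evidence in mice and is unconfirmed in rats. We will log raw reflectance and vessel edge width under constant illumination and report any imbalance alongside the outcome.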